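A quick look at a flat MUH viability curve would have me calling dehydroascorbic acid harmless to glioblastoma cells. Yet cell counts and protein staining can fall while that curve barely moves. MUH measures esterase activity, and possibly the remaining cells each have more of it.

I could misread galectin-8 just as easily. This protein flags torn membranes inside macrophages, but the calcium chelator BAPTA-AM prevents its arrival, so continuing damage looks like rescue. In both cases treatment seems to change how much signal a given state produces, and replication would only make the wrong answer more precise.

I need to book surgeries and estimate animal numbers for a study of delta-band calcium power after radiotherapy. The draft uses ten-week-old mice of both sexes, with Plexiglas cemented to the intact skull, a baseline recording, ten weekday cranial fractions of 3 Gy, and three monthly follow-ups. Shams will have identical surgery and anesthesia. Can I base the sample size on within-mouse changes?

Pairing assumes that the same activity gives the same signal at every visit. My window stands between neurons and camera as esterase stands between cell number and fluorescence, and it would receive all ten fractions. The resemblance is only logical, but there is thin, direct evidence that this course degrades Plexiglas and cement windows, for no established reason. Blur and background would lower apparent delta power in treated mice alone. Shams couldn't subtract that, and I'd be powering a study to detect an unknown mixture of injury and optics.

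So I'll calculate numbers from between-mouse variance, replacing the baseline with a randomized, age-matched unirradiated cohort. I needn't change reporters, as the cell biologists must, because I can irradiate before any window exists. Counting the final fraction as day 0, I'll provisionally book both groups' surgeries for days 7–14, subject to scalp condition and weight. Recovery and a week of head-fixation practice come next, then imaging around days 28, 56 and 84.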